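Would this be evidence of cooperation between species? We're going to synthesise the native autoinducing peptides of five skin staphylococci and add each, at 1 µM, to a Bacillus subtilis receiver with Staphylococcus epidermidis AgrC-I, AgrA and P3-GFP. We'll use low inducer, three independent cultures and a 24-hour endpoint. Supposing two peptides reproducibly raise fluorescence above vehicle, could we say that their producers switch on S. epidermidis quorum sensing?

Best answer: Your claim would be about S. epidermidis, which contributes only a few genes to the experiment. When a signalling circuit is rebuilt in another cell, a response shows that a ligand can act on it there. Whether the ligand pushes the same way, or as hard, in the original cell is a separate question.

Most peptides do keep their direction in these receivers. However, some that inhibit S. epidermidis natively activate its Bacillus receiver somewhat when added alone. The S. aureus version is more striking, with the inhibitor AIP-III producing about 70% of the cognate response. Membrane differences have been suggested, but the cause remains open. The known exceptions, from small panels, are native AIPs and close analogues, so yours are plausible candidates. You could end up reporting cooperation where there is actually interference.

All you could conclude is that two peptides activate the receiver. To go further, include saturating cognate AIP-I and several known inhibitors alone. Express each rise over vehicle as a fraction of the cognate rise, since basal AgrA activity can make fold changes very different between setups. Then test all five at 1 µM against 200 nM AIP-I. If your two lower that signal, they are partial agonists here and may well be inhibitors natively. Whichever way competition goes, titrate them in an S. epidermidis reporter before writing that they activate that species.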